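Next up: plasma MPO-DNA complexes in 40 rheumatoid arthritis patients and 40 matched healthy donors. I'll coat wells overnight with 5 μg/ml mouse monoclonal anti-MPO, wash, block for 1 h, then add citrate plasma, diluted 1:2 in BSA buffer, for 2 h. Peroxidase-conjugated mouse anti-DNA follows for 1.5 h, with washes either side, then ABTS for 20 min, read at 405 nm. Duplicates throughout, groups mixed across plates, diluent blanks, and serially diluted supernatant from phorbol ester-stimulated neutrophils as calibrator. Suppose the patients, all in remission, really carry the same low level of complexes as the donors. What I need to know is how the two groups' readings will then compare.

Suppose the patients read higher despite clean blanks, close duplicates and a good calibration curve. Working backwards, the extra colour means that more peroxidase conjugate stayed in their wells. Something in plasma must have retained it, and neither the diluent nor the neutrophil supernatant contains patient immunoglobulins, so those controls could not reveal it.

Rheumatoid factor is the obvious candidate. It binds IgG Fc, can cross-react with mouse IgG and, as multivalent IgM, can bridge the mouse coating antibody to the mouse detection antibody without any MPO or DNA. Roughly two-thirds or more of rheumatoid arthritis patients carry it, compared with a few percent of healthy donors, and it commonly persists in remission.

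Only a little bridging is needed to rival a low true signal. Plasma diluted 1:2 supplies abundant rheumatoid factor, and BSA provides no competing immunoglobulin. The patient's own IgG competes for some binding but does not reliably prevent it. Mixing groups across plates cannot remove a bias carried within the samples.

The patients will therefore probably read higher on average and more variably, with the highest values among seropositive individuals, falsely suggesting increased complexes. The size of the excess requires testing. Each plasma should also be run on wells coated with an irrelevant, isotype-matched mouse antibody, with and without excess nonimmune mouse IgG or a heterophile blocker in the diluent. Signal on the irrelevant coat that falls with blocking identifies the interference, and the groups should be compared only on the anti-MPO-specific signal remaining after effective blocking.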